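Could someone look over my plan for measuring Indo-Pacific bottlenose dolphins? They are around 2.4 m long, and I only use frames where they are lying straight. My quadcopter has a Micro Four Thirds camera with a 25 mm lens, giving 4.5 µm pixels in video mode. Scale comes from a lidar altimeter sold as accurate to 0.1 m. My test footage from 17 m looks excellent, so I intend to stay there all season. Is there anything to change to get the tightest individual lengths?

Lengths taken from 17 m will probably scatter about twice as much as they need to, even though their average looks fine. Any percentage error in height carries straight into length, and tilt and bad returns off the sea can make a 0.1 m lidar behave like a 0.3–0.4 m one. That costs you about 2%, whereas misplacing your marks by two pixels costs only about 0.25%. Go up to 45 m and the two combined come to around 1%.

Those height errors are inferred from sparse evidence, so test your rig. Calibrate the lens, clean spikes from the log and correct for tilt if the lidar is rigidly mounted. Film a floating pole of known length L in separate hovers at several heights H. Fit the relative standard deviations to CV² = (s/H)² + (kpH/(fL))² + c², where p is pixel pitch, f is focal length and k is pixel error from repeated marking. Use metres throughout. The fit gives height error s and a constant floor c.

Then fly near √(Lfs/(kp)), using the dolphins' length and staying within permitted, tested heights. With s = 0.35 and k = 2, that is 48 m. Recheck bias, spread and tail notch visibility on your next outing.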